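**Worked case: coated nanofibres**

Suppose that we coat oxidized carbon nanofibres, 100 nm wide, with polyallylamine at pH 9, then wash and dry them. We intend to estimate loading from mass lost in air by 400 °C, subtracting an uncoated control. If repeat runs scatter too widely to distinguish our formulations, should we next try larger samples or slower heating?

Either adjustment would still equate a whole loss with one constituent. When the surroundings of a target enter its measurement, better precision merely sharpens an overestimate. Calipers on a small mouse cheek tumour also grip muscle, and repeating the reading never removes it.

Here the surrounding material is combustible carbon. Oxidized nanotubes bearing polyamines probably burn with their coating while bare controls remain intact, which can double or triple the apparent loading. Whether nanofibres do likewise is only a suspicion, but if so, the formulations would seem richer in polymer than they are.

The next experiment should therefore be nitrogen elemental analysis. Measure thoroughly washed and dried coated fibres, starting fibres and polyallylamine in the form that is bound. Calculate polymer wt% as 100 × (N_coated − N_fibres)/(N_polymer − N_fibres), provided the nitrogen gain clearly exceeds replicate scatter. Early fibre combustion should show as a corrected thermal loss well above this value. Unless the methods agree, compare the formulations by nitrogen.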